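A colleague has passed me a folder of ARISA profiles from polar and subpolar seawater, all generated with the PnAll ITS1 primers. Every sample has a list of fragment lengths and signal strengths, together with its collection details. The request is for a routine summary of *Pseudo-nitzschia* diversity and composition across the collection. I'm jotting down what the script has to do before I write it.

The script needs a lookup table before it does any arithmetic. Keeping everything in range would assume that the primers see only one genus, and in cold seas they also pick up *Fragilariopsis oceanica* at 190 bp. I would gain a spurious species and dilute the real ones, especially in cold, salty samples. Where it's absent, removing it costs me nothing.

I'll adjust lengths against sequenced standards, retaining single-base precision, then attach labels. "Target" covers 142, 147, 150, 151, 168, 178 and 180 bp, provided sequencing supports that list in this region. "Non-target" covers 190. "Unknown" covers the rest, which I can't even place in the genus.

For richness I'll tally targets, collapsing 150 and 151 because both are *P. seriata* genotypes, though *P. australis* also gives 150. Targets plus unknowns will be my high estimate. Composition will be each target's signal over all target signal, a ratio of amplicons rather than cells. Target-free samples should return zero richness and undefined composition.

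I also want non-target and unknown fractions of the full signal, plus a rerun with unknowns in the denominator. Any unknown that shifts a conclusion needs sequencing.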